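Anyone used to growing blood-brain barrier models from human stem cells might expect a tight cell layer in two days. Mouse versions are still leaky then, yet seal well after about a week, for reasons nobody knows. Whenever a familiar system's calendar is imposed on a slower one, unfinished work passes for inability.

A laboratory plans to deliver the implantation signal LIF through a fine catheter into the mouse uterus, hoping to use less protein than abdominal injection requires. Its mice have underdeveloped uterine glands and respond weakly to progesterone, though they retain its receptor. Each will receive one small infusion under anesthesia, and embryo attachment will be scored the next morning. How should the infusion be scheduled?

The obvious choice is day 4 of pregnancy, when LIF normally surges. That would be the equivalent of the two-day barrier test, because progesterone has to ready the lining first, and a weak response can prolong the job. Early infusions would probably fail, and the catheter might take the blame.

In one such mouse line, injected LIF is ineffective on day 4 but restores attachment on day 5. Catheter delivery needs its own check. Just as barrier growers track electrical resistance, track readiness: compare the progesterone-responsive genes Ihh, Hdc and Fst on days 4 and 5 with normal day 4 levels. Infuse when they catch up, with a vehicle group to reveal effects of the procedure itself. Attachment does not guarantee that the lining will build sound supporting tissue, or decidua. To see whether more priming achieves that, pause the embryos by removing the ovaries on day 4, supply progesterone from day 5, and restart with estradiol and LIF on day 9.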